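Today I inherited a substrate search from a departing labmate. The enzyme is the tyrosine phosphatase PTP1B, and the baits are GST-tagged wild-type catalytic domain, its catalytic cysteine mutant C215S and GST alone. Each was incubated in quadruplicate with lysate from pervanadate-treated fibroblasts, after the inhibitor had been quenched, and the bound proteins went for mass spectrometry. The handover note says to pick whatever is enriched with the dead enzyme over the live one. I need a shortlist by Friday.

The note assumes that the dead enzyme still binds its substrates. I would question that for a Cys-to-Ala deubiquitylase, which can hold free ubiquitin and, probably for that reason, lose substrates that wild type recovers. But my bait is a tyrosine phosphatase. Its active site recognises phosphotyrosine and has no ubiquitin-binding pocket to fill, and C215S is an established trap. I can follow the note.

First, I will check that the replicates agree and that both enzyme baits were recovered well. I will remove routine contaminants and require detection in at least three of the four runs for some bait.

Second, I will compare C215S with GST alone to clear away proteins that stick to the tag or resin. My starting cutoff will be a twofold increase at a 5% false discovery rate.

Third, I will divide each remaining protein's intensity by the PTP1B intensity in the same run and calculate log2(C215S/wild type). Proteins scoring at least 1 and passing the same false discovery threshold make the shortlist. Those reliably present with C215S and undetected with wild type also qualify, because the active enzyme should dephosphorylate and release them. I will mark these as detected only with the mutant, since their ratios cannot be measured.

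Fourth, I will repeat the pulldown for the best candidates with and without vanadate, alongside a phosphotyrosine blot, using the D181A trap for the competition because it retains the cysteine that vanadate binds. Competition would support binding at the active site. I will also check association in cells by co-immunoprecipitation.

Fifth, I will isolate each phosphorylated candidate, incubate it with active PTP1B or GST, and blot for loss of phosphotyrosine.

The first three steps give me Friday's list, ranked by mutant enrichment. The last two will tell me which entries deserve to be called substrates.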